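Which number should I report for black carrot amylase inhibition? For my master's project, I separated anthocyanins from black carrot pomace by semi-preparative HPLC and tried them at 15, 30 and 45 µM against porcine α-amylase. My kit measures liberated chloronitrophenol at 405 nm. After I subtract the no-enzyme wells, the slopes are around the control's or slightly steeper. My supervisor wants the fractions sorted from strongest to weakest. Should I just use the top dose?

Don't sort them yet, because those steeper slopes are a warning. Black carrot material can make chloronitrophenol release read high, even after HPLC, burying inhibition of around a tenth to a quarter. One untested idea is that accompanying compounds intensify the product's color. Your no-enzyme wells have no product, so they couldn't catch that.

Borrow an isothermal titration calorimeter. Fill the cell with 1 mM substrate, with or without 100 µM fraction, at 37 °C. Add enzyme in one shot to roughly 5 nM and let the signal return to baseline. At each moment, the rate is 1 mM × baseline-corrected power/total heat, and the substrate left is 1 mM × (1 − heat so far/total heat). Plot rate against substrate left. An inhibitor starts at lower power and takes longer, while giving similar total heat.

Not every lab gets the same answer, and your fractions might truly be inactive. Check by repeating at 45 µM, with equally concentrated commercial cyanidin-3-glucoside alongside. If the calorimeter finds inhibition there that your kit missed, sort by calorimetry.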